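Motif enrichment tests aim to identify proteins whose DNA binding sites are altered by variants that open or close chromatin. Run across a whole mixed tissue, they can miss a protein acting in one cell type, because irrelevant variants drown its signal.

Worm trackers meet a sharper version. A crawling nematode bends both to undulate and to turn, and one motion tends to grow as the other fades. Total bending can hold steady through a real change of behaviour. Both analyses lose an effect by merging things that respond differently.

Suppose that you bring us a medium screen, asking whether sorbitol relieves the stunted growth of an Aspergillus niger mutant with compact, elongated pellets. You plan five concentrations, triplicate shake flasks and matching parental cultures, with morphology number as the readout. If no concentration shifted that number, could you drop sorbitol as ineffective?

Your readout also merges responses, and can cancel as the worm's does. Rounder pellets raise it, while less solid outlines lower it. During genetic rescue, tufts of normal hyphae can roughen pellets that are becoming rounder, leaving morphology number unchanged. We can only suspect that a supplement would do likewise, but you could lose a useful ingredient.

Before dropping it, ask us for diameter, aspect ratio, solidity and pelleted percentage as separate columns. Rank concentrations on their gaps from the parent, setting solidity aside at first. We will review the pellet margins with you, and restore solidity to the ranking only if the pictures show that it follows recovery.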